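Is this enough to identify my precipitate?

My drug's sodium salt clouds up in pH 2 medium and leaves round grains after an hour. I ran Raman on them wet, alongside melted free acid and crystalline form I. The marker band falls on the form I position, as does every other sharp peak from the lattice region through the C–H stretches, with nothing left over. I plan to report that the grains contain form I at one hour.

Yes, report that. Trouble arises when someone calls a precipitate amorphous because one band agrees with the melt. A polymorph missing from the references can share that band and retain a droplet's shape, so that claim needs separate evidence about order.

Your grains reproduce a measured crystal across the spectrum, including the lattice modes, which are sensitive to packing. That is a positive identification, and it leaves nothing for an unknown form to explain. Crystalline aggregates can perfectly well be round. Show the overlay and state the medium and sampling time.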